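A marker that can leave its source may report that source where it is absent. I read two examples today.

Microscopists often take a bright RNA spot in a nucleus as the position of the active gene. Yet in fetal muscle, H19 RNA forms spots far from both gene copies, possibly by migrating. The gene's position needs a separate DNA stain.

In PET scanning, injected cells are followed by the radioactive metal they carry. Dying cells release it, and it settles in bone, exaggerating how many cells arrived there. A metal-binding drug helps clear the stray label.

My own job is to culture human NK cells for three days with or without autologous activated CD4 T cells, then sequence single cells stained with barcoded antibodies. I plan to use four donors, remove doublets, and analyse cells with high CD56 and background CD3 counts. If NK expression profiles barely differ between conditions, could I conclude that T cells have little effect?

I would be identifying cells by a movable molecule after days in which it could move, and such a molecule marks recipients as well as makers. CD3 is my wandering RNA or metal, and the NK surface is where it lands. My filter would reject recipients as T cells, probably including those that received contact-dependent help. A small difference could simply reflect whom I kept. Unlike the PET workers, I have no drug to clear the signal, so I need independent evidence of identity.

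By cytometry, roughly 6–40% of NK cells in such cultures acquire CD3, and NK cells also stain dimly for CD4. I suspect barcoded antibodies will see this too. I'll add NKp46 and CD16, select CD56-positive cells bearing either, and exclude only those with T-cell levels of CD3 or CD4. The dim cells should contain little CD5, CD4 or CD40LG RNA compared with T cells. I'll check that, then compare expression with them included.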